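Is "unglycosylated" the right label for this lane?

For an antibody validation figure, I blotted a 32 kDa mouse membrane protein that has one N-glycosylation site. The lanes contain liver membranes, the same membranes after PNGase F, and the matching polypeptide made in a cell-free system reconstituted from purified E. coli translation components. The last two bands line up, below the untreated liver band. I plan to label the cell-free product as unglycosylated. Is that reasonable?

Matching a band to a PNGase F product is the usual argument, and its weakness is that a gel may hide one remaining sugar. When trimming is possible, you check resolution with neighboring Endo H and PNGase F digests, since the single GlcNAc left by Endo H can visibly raise a band this size.

Your cell-free product, however, came from purified translation components with no glycosylation machinery. It never received a glycan, so it cannot retain a stub. Label it unglycosylated and use the figure as it stands.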